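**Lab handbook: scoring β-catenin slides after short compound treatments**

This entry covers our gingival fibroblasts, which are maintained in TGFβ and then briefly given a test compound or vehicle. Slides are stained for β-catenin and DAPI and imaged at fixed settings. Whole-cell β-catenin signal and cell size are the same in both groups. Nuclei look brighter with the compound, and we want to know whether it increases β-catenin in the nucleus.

TGFβ can raise β-catenin throughout fibroblasts without activating Wnt transcription, so comparisons with differing abundance need a nuclear:cytoplasmic ratio. Here the totals match, so ordinary nuclear intensity answers the question.

1. Measure mean β-catenin within DAPI outlines, so that the stain being tested does not define the region.
2. Subtract secondary-only nuclear background to remove nonspecific signal.
3. Compare compound with vehicle, paired by experiment, because staining varies between runs.
4. Check AXIN2 before also claiming Wnt activation, since reports linking staining to transcription under TGFβ are mixed.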